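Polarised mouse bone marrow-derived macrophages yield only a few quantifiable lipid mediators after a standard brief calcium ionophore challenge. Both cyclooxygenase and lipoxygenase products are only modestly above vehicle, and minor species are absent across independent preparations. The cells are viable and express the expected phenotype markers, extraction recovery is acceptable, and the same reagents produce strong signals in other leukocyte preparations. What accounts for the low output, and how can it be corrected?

The likeliest explanation is that a brief ionophore pulse is a poor stimulus for these cells. Marrow-derived macrophages have much less lipoxygenase capacity than neutrophils or resident peritoneal macrophages, and the pulse is too short to induce COX-2. Normal polarisation markers do not guarantee high enzyme levels.

I would switch to sterile-filtered Staphylococcus aureus-conditioned medium, at 1% v/v for 3 hours at 37°C in PBS with 1 mM calcium chloride. It can give substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products, possibly because activation is sustained. The gain varies between labs, so check it against ionophore and 1% uninoculated broth, confirm viability, and keep to one batch.

Alternatively, try live E. coli at about 50 bacteria per cell, or opsonised zymosan at 200 µg/mL, for 90 and 180 minutes at 37°C in antibiotic-free, serum-free buffer containing 1 mM calcium. Always include a stimulus-only blank. If prostanoids are the priority, prime with 100 ng/mL LPS for 4 hours before ionophore, and save the priming medium, which will already contain much of the PGE2.

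Too little material is the next possibility. Use 2 to 5 million cells in 1 mL, extract cells and buffer together, and reconstitute in about 50 µL.

To distinguish limited substrate release from limited enzyme, compare ionophore with and without 10 µM arachidonic acid, alongside a cell-free oxidation control. A large rescue implicates substrate supply, whereas little change warrants blotting for COX-2, 5-lipoxygenase and FLAP.

If minor species remain absent, use resident peritoneal macrophages, particularly for 12/15-lipoxygenase products. Even IL-4-treated marrow macrophages may make little of these, and resolvins can remain undetectable in a sound assay.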